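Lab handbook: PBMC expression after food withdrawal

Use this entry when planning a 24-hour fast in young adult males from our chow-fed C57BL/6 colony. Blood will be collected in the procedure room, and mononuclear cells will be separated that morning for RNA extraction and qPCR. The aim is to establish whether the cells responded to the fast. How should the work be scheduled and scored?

1. Plan to score a decrease in Srebf1 (with Srebf1a primers), Insig1 and Scd1. These SREBP-1 pathway genes fall in such mice. The human PPARα markers can falsely suggest failure, as Cpt1a and Slc25a20 don't clearly increase and Plin2 decreases.
2. Put both panels on your first plates. Outcomes vary from lab to lab, so our own animals must decide which we retain.
3. Collect 200 μl of blood from fed mice two hours after lights-on. This gives each animal its own baseline.
4. Start the fast at that hour one week later, and resample after 24 hours. This matches the time of day.
5. Record weight loss and the rise in blood ketones, which verify fasting independently of RNA.
6. Check reference gene stability, since drift distorts every fold change.
7. Score the group, because some mice respond less. If neither panel moves, review animal numbers, baseline feeding, detection limits and cell composition.
8. Retain the PPARα targets if they rise. If only the SREBP-1 genes respond as expected, pass the samples on those.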